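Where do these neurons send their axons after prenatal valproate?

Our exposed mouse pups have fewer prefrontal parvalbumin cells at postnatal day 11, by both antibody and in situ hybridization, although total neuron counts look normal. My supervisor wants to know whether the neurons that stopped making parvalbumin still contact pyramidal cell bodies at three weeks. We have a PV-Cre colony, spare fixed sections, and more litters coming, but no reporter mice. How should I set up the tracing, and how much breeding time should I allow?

You may need no new cross. It seems that a Cre-dependent virus should miss neurons that have shut off parvalbumin, but recombination needs only enough Cre protein. Cre can remain after the marker's transcript and protein become undetectable, so a promptly injected tracer may reach these cells.

1. Check specificity in age-matched controls. Nearly all Cre-positive cells should express parvalbumin.

2. Do the deciding stain. In treated and control tissue from the intended injection age, stain for Cre protein with parvalbumin protein, and separately with its transcript. For each pup, divide Cre-positive, parvalbumin-negative cells by all Cre-positive cells. A higher fraction after valproate, with stable total Cre counts, indicates that your cells are accessible. Repeat at neighboring ages to find the window.

3. Inject a fast Cre-dependent vector carrying an axon-filling fluorophore within that window. Herpes simplex vectors label in about three days, whereas AAV usually takes weeks to peak. Confirm that your label remains bright enough at three weeks.

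4. Count every labeled neuron, then classify it by parvalbumin, GABA, and VGLUT1. Rejecting parvalbumin-negative cells as leak would remove the very neurons you want. Ordinary parvalbumin cells will be labeled too, so follow each axon back to a classified cell body before scoring its contacts.

5. Measure leak in injected Cre-negative pups, and add apoptosis staining to your neuron counts.

6. Divide the excess of labeled, parvalbumin-negative cells over controls by labeling efficiency. Compare this with the drop in parvalbumin cells in the same region. A shortfall suggests that your tracing misses some affected neurons.

The final stain cannot tell you whether a given cell lost parvalbumin before or after injection. Evidence for Cre retention is also limited to neonatal mice, and its duration is unknown. If your stain shows that Cre has gone, inject earlier or breed in a permanent lineage label.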